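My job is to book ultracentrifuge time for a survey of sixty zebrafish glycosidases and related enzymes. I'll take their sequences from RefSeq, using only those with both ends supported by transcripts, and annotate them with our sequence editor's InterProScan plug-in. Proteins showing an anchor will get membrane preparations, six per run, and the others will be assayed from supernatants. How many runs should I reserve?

Truncated gene models would be most people's concern, but the transcript support takes care of that.

What I notice is that the booking rests on sending long-public sequences to a service whose workings I can't see. A tool may look up what it already knows instead of computing it, and a lookup can return only what somebody was allowed to store.

Many RefSeq proteins match UniProt entries residue for residue, so my download source is no protection. If their helices go unreported, I'll book too few runs and discard the very pellets that hold those enzymes.

There is a precedent in the InterProScan web service of around 2013, which could leave out helices for exact UniProt matches unless one residue was altered. The explanation is probably that licensed predictors were absent from its stored matches. For our plug-in this is only a suspicion, which I can test with a known UniProt membrane protein and a singly substituted copy. Helices in just the copy would confirm it.

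Before booking, I'll run all sixty originals directly through TMHMM and SignalP, discount helices that are really signal peptides, divide the number of anchored proteins by six, and round up.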